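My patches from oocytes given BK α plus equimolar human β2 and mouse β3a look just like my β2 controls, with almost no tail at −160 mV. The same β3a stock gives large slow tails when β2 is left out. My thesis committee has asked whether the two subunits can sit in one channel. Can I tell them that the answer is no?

Saying no would mistake scarce β3a for an inability to coassemble. Although β3a expresses well alone and inactivates faster, β2 outcompetes it roughly fourfold or more. Keeping β2:α near 1:1, inject 4-, 8-, 12- and 24-fold excesses of β3a, using the same stocks and oocyte batch. Convert injected amounts, Q2 and Q3, to the effective β2 fraction, p = sQ2/(sQ2 + Q3). Then follow removal of inactivation by trypsin, and fit mixed and segregated models, each with one β2 advantage, s, shared across all ratios. Compare their residuals before answering.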